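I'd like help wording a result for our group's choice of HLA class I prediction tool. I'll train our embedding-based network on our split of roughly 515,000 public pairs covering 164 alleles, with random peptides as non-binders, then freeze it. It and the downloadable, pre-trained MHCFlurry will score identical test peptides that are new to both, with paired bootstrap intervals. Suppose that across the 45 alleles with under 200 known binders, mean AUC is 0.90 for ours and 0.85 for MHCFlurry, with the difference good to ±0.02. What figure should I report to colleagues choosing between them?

The right figure depends on the decision, and your colleagues are choosing between two finished tools: your frozen network and MHCFlurry as downloaded. Your design compares exactly those. Both score the same peptides, neither has seen them, and the paired bootstrap accounts for some peptides being hard for both.

The obvious thing to wonder about is that the models were trained on different data. Yours may have more examples for these sparsely studied alleles, so its lead could come from the training set as much as from the embeddings. That would matter if you were claiming a better architecture, in which case you would need to train both on the same split. It does not affect this choice, because anyone using either tool gets its training data along with its design. Retraining MHCFlurry would measure a model that your colleagues are not going to run, so there is no reason to discount the gap.

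The difference is 0.05, with an interval of 0.03 to 0.07, which is comfortably above zero. Put another way, your network ranks a binder below a non-binder in about 10% of test comparisons, against about 15% for MHCFlurry. This is an average over the 45 alleles, so name that group in the sentence, and give the MHCFlurry version and the source of the test non-binders alongside it as part of describing the benchmark.

Report the full 0.05 advantage, worded along these lines: "Across 45 HLA class I alleles with fewer than 200 known binders, our network achieved a mean AUC of 0.90, compared with 0.85 for pre-trained MHCFlurry, on identical test peptides new to both tools. This is an advantage of 0.05 (paired bootstrap interval 0.03 to 0.07) in favour of our network for these alleles."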